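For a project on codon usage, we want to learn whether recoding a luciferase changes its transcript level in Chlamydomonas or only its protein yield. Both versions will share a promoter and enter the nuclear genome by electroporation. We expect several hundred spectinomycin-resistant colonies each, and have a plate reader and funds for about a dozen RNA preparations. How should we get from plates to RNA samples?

With far more individuals than assays, it is tempting to merge them all. But merging only evens out variation usefully if the resulting signal stays above the measurement's floor. When most individuals are blank, differences among the others can disappear into that floor.

In Chlamydomonas, the blanks are resistant transformants that don't express the reporter, and they are often the majority. Probably for this reason, bulk RT-qPCR can show no construct difference where luciferase shows a large one. You would conclude that recoding affects only protein yield, whether or not that is true. This warning has a narrow basis and not every lab sees the same thing, so let a count of your expressers decide.

Put about 160 randomly picked colonies per version into 96-well plates, in 200 µL TAP each. After three days, read luciferase, subtract the parent and divide by chlorophyll fluorescence. If most clones of both versions are positive, unscreened pools may be adequate. Otherwise, expand and retest the top five of each and extract them individually, which uses ten preparations and leaves room for the parent. Treat with DNase and include no-reverse-transcriptase controls. Publish the fraction expressing and the activity of the remaining colonies pooled, and explain that your mRNA ratio describes top expressers and omits clones making RNA without active enzyme.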